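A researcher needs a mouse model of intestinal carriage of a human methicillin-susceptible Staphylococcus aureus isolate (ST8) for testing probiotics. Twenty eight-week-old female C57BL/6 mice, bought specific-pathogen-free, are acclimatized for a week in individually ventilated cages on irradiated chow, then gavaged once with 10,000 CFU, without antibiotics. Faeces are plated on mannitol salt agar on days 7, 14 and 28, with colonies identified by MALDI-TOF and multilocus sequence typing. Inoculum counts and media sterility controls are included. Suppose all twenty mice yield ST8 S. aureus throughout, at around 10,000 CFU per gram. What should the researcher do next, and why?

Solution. The model requires that the bacteria recovered in faeces descend from the human isolate given by gavage. The observations establish that ST8 S. aureus is present from day 7 onward, so the task is to decide whether anything else could account for that.

Passive transit of the inoculum cannot. A single dose of 10,000 CFU would clear within days, and continued shedding at 10,000 CFU per gram through day 28 requires replication. Misidentification is also unlikely, because although other mouse staphylococci grow on mannitol salt agar, MALDI-TOF and sequence typing distinguish them. Contaminated plates are addressed by the sterility controls. Coprophagy could help sustain carriage within cages, but would not explain where the strain originated.

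Prior carriage remains open. Specific-pathogen-free status excludes only listed organisms, and S. aureus is often tolerated in breeding colonies, where it passes from mothers to pups and persists. Such strains can derive from human lineages, including ST8. Multilocus typing reads just seven housekeeping genes, so it cannot distinguish the inoculum from a resident of the same type. Ventilated cages and irradiated chow would not remove something the mice arrived with, and there are neither pre-gavage samples nor uninoculated animals. Moreover, uniform, stable carriage after such a small dose, against an intact microbiota, is surprisingly easy success for a human isolate. It is just what an already colonized batch would show.

The researcher should therefore sequence the genomes of the inoculum and faecal isolates from each cage, including early and late samples, before starting probiotic trials. Descendants should differ from the inoculum by only a handful of variants, whereas an independent ST8 would usually differ by many dozens or hundreds. Resident carriage is a serious risk, though unproven, and this comparison should settle it. A match supports the model, while a mismatch means rebuilding it in mice that culture negative for S. aureus before gavage.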